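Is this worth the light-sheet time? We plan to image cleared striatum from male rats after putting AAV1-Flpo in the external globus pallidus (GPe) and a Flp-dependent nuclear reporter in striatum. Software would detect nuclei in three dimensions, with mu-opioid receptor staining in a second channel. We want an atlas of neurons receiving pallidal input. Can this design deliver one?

Your receptor channel is the valuable part, because it separates striosomes from matrix. Pallidal boutons favor matrix about five to one, while neurons projecting to GPe are equally dense in both. Dismissing AAV1 because of that large return pathway would waste a useful design: at 7 × 10^12 vg/mL, nearly all the neurons it labels are in matrix.

Not every lab gets the same outcome, so run a pilot. This recipe is not proven better than others. Give the reporter a week after Flpo and wait beyond two weeks. Count nuclei in equal volumes of striosome and adjacent matrix, since whole-volume totals favor matrix even with uniform labeling.

Image separate brains with anterogradely labeled boutons or 5% FluoroGold from the same coordinates, leaving four days or more for FluoroGold. Use sections if clearing removes the tracer. Also test for leak and regional bias by omitting Flpo and adding a capsid-matched constitutive reporter in another color.

A match to boutons cannot tell forward spread from selective backward uptake. Given that match and clean controls, build the atlas and title it "putative recipients."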